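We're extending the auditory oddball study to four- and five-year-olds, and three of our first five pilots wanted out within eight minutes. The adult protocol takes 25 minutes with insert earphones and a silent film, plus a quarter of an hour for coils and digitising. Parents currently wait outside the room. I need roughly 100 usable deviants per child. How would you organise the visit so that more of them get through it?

I'd bring a parent into the room, cut preparation to five minutes and aim for three four-minute blocks. Your pilots are probably using up their patience before recording starts.

- Send a short video beforehand and have families practise playing statues. Book 90 minutes in the morning, starting with play and a teddy going first.
- Have the parent change and pass a quick artefact check, then seat them beside the child, with one researcher as the child's companion.
- Mount the coils in a snug cap and digitise only the coils, landmarks and a brief head shape during a cartoon.
- Record lying down, with padding and continuous head tracking. Let the child choose the silent film, and use child-sized ear tips or an MEG-compatible speaker if inserts bother them.
- Give a sticker after each block, and stop if they want out.

With one deviant type at 15% and a 700 ms onset interval, twelve minutes gives about 150 deviants, leaving 100 after losing a third. Keep a fourth block in reserve. If you need several deviant types, consider a multi-feature design. Either way, run some adults on the revised protocol for comparison.

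Ask the three pilot families what bothered their children, since sore ears and separation need different fixes. If the next few still stop early, split the recording around a snack break or over two visits, and recruit about 30% extra.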